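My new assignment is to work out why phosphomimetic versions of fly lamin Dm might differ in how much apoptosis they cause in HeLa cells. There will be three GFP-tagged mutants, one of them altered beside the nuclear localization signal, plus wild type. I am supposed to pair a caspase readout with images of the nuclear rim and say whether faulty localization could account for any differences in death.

The tempting argument is that a mutant with a rim localizes properly, so any extra death must have another cause. I can't use it. In human cells, a Dm phosphomimetic beside the localization signal reaches the rim, though less efficiently than wild type, and shows cytoplasmic signal in at least a fifth of cells. Its CaaX farnesylation motif is covering much of a larger defect. With the motif disabled it is predominantly cytoplasmic, whereas wild type still gets to the nucleus.

First, I'll make all four proteins with and without functional CaaX and put all eight into the same HeLa line. Disabling the motif weakens rim targeting by itself, so I need both wild types. I won't assume every mutant hides something, because some Dm phosphomimetics don't.

Second, I'll score about 200 cells per construct at 24 and 48 h, recording rim signal and distribution. Cells with at least 75% of their signal in the nucleus or the cytoplasm go into that class, and the others are mixed. Loss of bright cells can skew the later count, which especially matters in a study of death. I'll record brightness and caspase signal at both times.

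Third, if I add photobleaching, I'll treat rim, nucleoplasm and cytoplasm separately and compare each only with its counterpart.

Fourth, I'll measure each mutant's localization gap from its matching wild type at similar expression. A gap found only without CaaX, or much enlarged there, gets reported as CaaX-dependent masking, and both versions stay in the study. Otherwise I'll carry on with the intact protein. I'll write "no detected localization effect" only for a match in both backgrounds.

Linking any defect to death will take its own evidence, so I'll compare each construct's apoptosis with that same construct's distribution. The four CaaX-disabled plasmids get ordered before I start the caspase work.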